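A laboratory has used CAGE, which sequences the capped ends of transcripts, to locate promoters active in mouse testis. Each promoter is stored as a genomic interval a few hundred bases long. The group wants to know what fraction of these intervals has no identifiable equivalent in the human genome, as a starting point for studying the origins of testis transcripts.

Start from what an alignment can record. Of N promoters, suppose U have no recognizable human counterpart. A pipeline also overlooks M others through its choices of anchors and filters, so liftOver fails on U + M. Relaxing its threshold cannot restore regions that never entered the chains.

A separately built alignment fails on the same U, plus its own overlooked set. The two overlooked sets can be equally large yet have different members. Requiring failure in both leaves U plus only the shared oversights, which is closer to what we want.

Accordingly, match assemblies and run liftOver with minMatch 0.1, obtaining A successes. Query every promoter in Ensembl's mammalian EPO alignment, obtaining B with at least one base aligned to a human base. If C succeed in both, report 1 − (A + B − C)/N as not alignable by either method. An alignment assembled from the same chains would share their oversights and add little.

This argument assumes that placements are correct, so verify that shared ones agree and that a sample of rescued promoters lies between the expected genes.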